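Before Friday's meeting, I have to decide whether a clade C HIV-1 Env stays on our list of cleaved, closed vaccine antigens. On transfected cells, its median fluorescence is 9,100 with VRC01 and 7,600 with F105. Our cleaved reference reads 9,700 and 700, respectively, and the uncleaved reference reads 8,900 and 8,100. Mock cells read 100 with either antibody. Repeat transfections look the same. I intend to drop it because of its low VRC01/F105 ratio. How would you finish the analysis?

A rushed report saying "uncleaved" would overstate the result, since cleaved but open Env also binds F105. Either state fails your requirements, however, so your decision is sound.

A low ratio can wrongly condemn a good Env when shielding of the CD4 binding site leaves VRC01 and F105 both near background. Your candidate binds VRC01 about as brightly as the cleaved reference does. Its ratio is low because F105 binds strongly, and you can read it in the ordinary way.

Subtract mock and divide. The candidate gives 9,000/7,500, or 1.2. The cleaved reference gives 9,600/600, or 16, and the uncleaved reference gives 8,800/8,000, or 1.1. Do the same for each repeat and plot the values beside that day's references.

Then remove the candidate, describing it as well expressed with an uncleaved or open binding profile. There is no need to restain with other expression markers. A blot of surface gp120 and gp160 is worthwhile only if you want to know which defect it has.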